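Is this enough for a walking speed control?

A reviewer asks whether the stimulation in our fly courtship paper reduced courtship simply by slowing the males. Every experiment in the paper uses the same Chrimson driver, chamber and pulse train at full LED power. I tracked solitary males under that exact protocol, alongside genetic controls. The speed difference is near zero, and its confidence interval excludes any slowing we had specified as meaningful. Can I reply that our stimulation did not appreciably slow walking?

Yes, you can. A null at full power becomes a problem when someone uses it to claim that a neuron has no role in a behavior. Optogenetic effects can vanish or, with activation, reverse as light increases, so that claim would call for dimmer doses, each with matched controls.

Your question concerns a side effect of one protocol, and you measured it under the very protocol used throughout the paper. You are making no inference from one dose to another. Even if dimmer light did alter speed, it could not explain courtship results collected at full power.

Go ahead with the ordinary comparison. Report experimental minus control mean speed, its confidence interval and your prespecified margin, counting each male once. Include the measured irradiance, pulse frequency, duty cycle and duration. Then write, "Under the stimulation conditions used in the courtship assays, walking speed in solitary males was not meaningfully reduced." That wording matches your evidence, and you need no additional intensities to support it.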